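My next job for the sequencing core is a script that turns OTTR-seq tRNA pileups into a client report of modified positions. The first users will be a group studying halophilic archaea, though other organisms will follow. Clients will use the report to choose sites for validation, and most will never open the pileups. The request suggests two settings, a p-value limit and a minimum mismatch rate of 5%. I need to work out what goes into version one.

I need to make the minimum rate four settings, one per reference base. In archaeal tRNA libraries made this way, G and C positions with no known modification have higher mismatch rates than A and U, and often get past 5% and a base-specific test together. With one setting, I could send clients off to validate modifications that aren't there. A tighter p-value is no substitute, because deep coverage makes any consistent excess over the test threshold significant.

The script will read pileups from mature tRNA reads, flag poorly covered positions, and compute rates for the rest. For each base it will take the 75th percentile of rates, test that base's sites against it with a beta model, and then adjust the p-values.

A high-confidence call will need adjusted p below 0.05 and a rate above 10% for G or C, or above 5% for A or U. Other significant sites will go on a separate moderate-confidence sheet, described as a mixture of real modifications and false positives. Remaining positions will read "no call", because modifications such as pseudouridine leave too little trace for me to write "unmodified".

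Those defaults are serviceable for the halophile project, but other species or enzymes might need different ones, so I'll build in a calibration page. It will accept either unmodified transcripts prepared alongside the samples, or well-covered positions established as unmodified and distant from known modifications. For each base, it will print the fraction that are significant and above 5%.

When all four backgrounds are far below 5%, the operator can select a uniform cutoff. When G or C passes noticeably more often than A and U, that base keeps a raised one. Every report will state the values used.

Version one will ship with four editable cutoffs, two tiers of calls, and calibration switched on.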